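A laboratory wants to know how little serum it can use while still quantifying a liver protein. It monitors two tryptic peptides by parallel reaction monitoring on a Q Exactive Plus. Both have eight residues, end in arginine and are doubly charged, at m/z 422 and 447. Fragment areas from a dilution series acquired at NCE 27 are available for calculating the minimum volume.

Fragment area reflects ions formed by collisions minus those broken again. Short peptides with a mobile proton cleave easily, so formation probably saturates early while destruction keeps growing with energy. The required volume therefore depends on collision energy (CE). Converting NCE 27 gives 27 × (422 ÷ 500) × 0.9 ≈ 21, but such peptides usually do best at 10-12. Start at direct CE 10, the instrument minimum, and add 2 per injection until signal clearly falls, which may happen immediately. Repeat the dilutions at each peptide's best setting before calculating the volume.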